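Equal bacterial counts are easily misread as equal fitness. A Borrelia mutant that struggles in ordinary mice can keep up with its parent in immunodeficient ones, probably because both near the host's limit. With fewer bacteria injected, it falls far behind. Undemanding conditions can make a useful gene seem unnecessary.

**Exercise**

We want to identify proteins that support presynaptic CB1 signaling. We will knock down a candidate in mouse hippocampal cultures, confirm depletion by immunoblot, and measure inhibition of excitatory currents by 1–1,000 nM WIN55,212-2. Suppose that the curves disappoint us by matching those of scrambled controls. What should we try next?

**Solution**

The negative result would come from one potent way of driving the system, and reduced activity may still suffice for full output. WIN resembles the large inoculum, and inhibition the bacterial count, so discarding the candidate could lose a real contributor.

Unlike the inoculum, however, WIN has already been titrated. This high-efficacy agonist can retain both its EC50 and its maximum when CB1 barely supports endocannabinoid signaling, probably in part through receptor reserve. Evidence across labs is mixed, so test the possibility by changing agonists.

Keep the knockdown, stimulate at 0.1 Hz, and run curves for endogenous 2-AG (0.1–10 µM) and the partial agonist THC (0.01–1 µM). Retain the candidate if these responses weaken, whatever WIN does.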